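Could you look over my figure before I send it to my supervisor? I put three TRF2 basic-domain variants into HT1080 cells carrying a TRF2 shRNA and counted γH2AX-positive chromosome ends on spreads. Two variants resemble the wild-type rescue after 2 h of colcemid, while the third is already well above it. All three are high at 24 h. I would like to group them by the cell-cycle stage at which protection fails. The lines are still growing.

Before grouping them, count telomeric γH2AX foci in untreated interphase nuclei for all three variants. Include control, knockdown and wild-type rescue cells to show that you can detect damage and its suppression. Short-arrest spreads reflect interphase only while mitotic deprotection keeps its usual delay of roughly four hours, and one changed TRF2 residue appears able to shorten this. If your third variant matches the wild-type rescue in nuclei, classify it as accelerated mitotic deprotection. If it exceeds the rescue there, inheritance may contribute. Provided their nuclei are normal, the other two still require prolonged arrest.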